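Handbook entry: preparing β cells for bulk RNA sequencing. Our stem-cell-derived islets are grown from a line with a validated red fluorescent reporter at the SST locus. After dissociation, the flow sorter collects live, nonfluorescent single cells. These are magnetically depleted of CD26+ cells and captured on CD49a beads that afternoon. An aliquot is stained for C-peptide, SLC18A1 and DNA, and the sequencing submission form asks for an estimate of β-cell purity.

A bead-captured fraction contains whichever input cells the column retains. When the input includes somatostatin-producing δ cells, they can accompany β cells through CD49a capture, and an SLC18A1 panel leaves them unidentified. Labs differ in seeing this, so check with a C-peptide and somatostatin stain whenever you load unsorted islet cells. Here, the sorter has already discarded the SST-expressing cells, and the routine panel is appropriate.

1. Image sparsely plated fields, because overlapping cells can appear to share markers.
2. Score several hundred nuclei, including those of unstained cells, so that every cell enters the denominator.
3. Divide the C-peptide-positive, SLC18A1-negative count by the total, n. This fraction, p, estimates β purity.
4. Attach a 95% counting margin of 1.96 × √(p(1−p)/n), so that sampling noise is not mistaken for a batch difference.
5. Record the SLC18A1-positive fraction, since enterochromaffin cells also contribute RNA.
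6. Enter the purity on the form and submit the sample. The reporter sort makes a separate δ count unnecessary.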